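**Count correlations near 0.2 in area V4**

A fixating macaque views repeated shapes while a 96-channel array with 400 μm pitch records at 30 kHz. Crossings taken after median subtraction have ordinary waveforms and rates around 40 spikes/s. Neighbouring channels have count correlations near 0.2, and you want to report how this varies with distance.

**Possible cause.** Locally shared background survives median subtraction and can drive channels across threshold together without spoiling waveforms. If a tenth of events arise this way, a true correlation of 0.1 nearly doubles.

**Test.** At these rates, about 4% of crossings should coincide within ±0.5 ms by chance. A widespread excess calls for whitening before detection, and dropping a few channels will not cure it.

**Fix.**

1. Take the high-passed, median-subtracted voltages X from live channels and decompose their covariance as EΛEᵀ.
2. Build W = E(Λ + εI)^(−1/2)Eᵀ, with ε just stabilizing tiny eigenvalues.
3. Flag events beyond 3σ in WX. Rebuild W from X with those events omitted, so that it reflects background alone.
4. Apply it to all of X and detect troughs, initially at −6σ. Reject deflections beyond 20σ, and keep the lower of minima within 0.2 ms.

**Confirm.** Evidence for this fix is limited, so plot coincidences and correlations against distance both ways. Excess coincidences should largely disappear. Match rates if they fall, since losing spikes also lowers correlations.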